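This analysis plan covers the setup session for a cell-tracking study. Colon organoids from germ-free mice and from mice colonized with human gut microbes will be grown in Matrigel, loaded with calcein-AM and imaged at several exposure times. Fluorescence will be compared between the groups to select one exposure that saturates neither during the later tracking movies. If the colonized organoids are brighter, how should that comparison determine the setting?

Brightness will be compared directly. Such a comparison misleads when it is used to rank P-glycoprotein activity, because the signal also depends on esterase cleavage and apical-in organoids pump into their own lumen. Here the quantity needed is the light reaching the camera, whatever causes it to differ, so no efflux controls are required. We will load both groups as for tracking, inspect the brightest pixels at each exposure, and confirm that cells in the dimmer group remain visible. An exposure that keeps the brighter group below saturation will be adopted for both.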